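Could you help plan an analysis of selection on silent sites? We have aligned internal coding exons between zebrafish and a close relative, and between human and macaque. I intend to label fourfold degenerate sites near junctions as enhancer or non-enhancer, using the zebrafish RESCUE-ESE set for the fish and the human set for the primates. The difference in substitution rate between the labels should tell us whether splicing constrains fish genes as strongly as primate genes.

Your rate comparison depends on those labels, and the zebrafish set may assign them badly. It favours amino acids that are avoided near zebrafish junctions, although fish and mammalian boundary preferences are very similar. Mislabelled sites could make fish appear less constrained, so check both lists first.

1. Separate shared from species-specific hexamers. Compare their base composition with coding sequence and with verified enhancers, many of which are A-rich and C-poor. Expect about half the bases in shared motifs to be A, while the fish-only majority leans heavily towards C.

2. Establish boundary preferences without motifs. Cut internal exons down to complete codons and divide each in half, so nothing counts twice. At each end, regress amino acid frequency on distance across codons 2 to 34. Separate the twofold and fourfold blocks of leucine, arginine and serine, making 23 groups. A negative slope means boundary preference.

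3. Count each group's codons in every frame of the hexamers. Convert counts to (observed − expected)/standard deviation, using random sets drawn at genomic codon frequencies.

4. Rank-correlate these scores with the slopes. This is the key check, and a credible list gives a negative value.

5. Correlate zebrafish slopes with human slopes. Close agreement, alongside odd composition and a reversed sign for one list, puts that list under suspicion.

6. If it fails, repeat step 4 with the shared hexamers and the human list, then label both lineages with each set that passes. Try both, because only 34 hexamers are shared.

7. Estimate your rate contrasts under each labelling, reporting fish-only motifs separately. Distrust any lineage difference that changes with the list.

The bias is inferred from composition and correlations, and the replacement sets have not been validated in fish. The unusual motifs could be assembly artefacts or real enhancers for weak splice sites. Boundary trends also have other causes, so claims about function need splicing assays.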